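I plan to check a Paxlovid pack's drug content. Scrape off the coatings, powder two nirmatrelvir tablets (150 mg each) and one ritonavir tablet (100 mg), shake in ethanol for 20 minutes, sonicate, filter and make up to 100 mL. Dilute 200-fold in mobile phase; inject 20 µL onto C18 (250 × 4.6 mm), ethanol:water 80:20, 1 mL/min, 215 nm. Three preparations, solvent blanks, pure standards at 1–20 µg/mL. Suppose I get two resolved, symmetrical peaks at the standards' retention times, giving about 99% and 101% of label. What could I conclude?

Your dilution gives nominal concentrations of 15 µg/mL nirmatrelvir and 5 µg/mL ritonavir, both within the calibration range. The main question is whether excipients contribute to those peaks, since 215 nm is unselective and solvent blanks contain no tablet material.

Cellulose, croscarmellose, silica and calcium phosphate will largely stay on the filter, and lactose is poorly soluble in ethanol and barely absorbs. Copovidone from the ritonavir tablet will dissolve and does absorb at low wavelengths, but it should appear near the solvent front or as a broad feature. The small amounts of lubricant and surfactant should mostly have different retention from the drugs. To conceal a meaningful shortfall, an excipient would have to supply roughly 5 to 10% of a drug's signal at the same retention time without distorting the peak, and happen to bring the total to label. That is unlikely with two resolved, symmetrical peaks both reading near 100%. After 200-fold dilution in mobile phase, effects on the drugs' own absorbance should be negligible.

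Incomplete extraction is the other consideration, but it would lower the results, and your values give no sign of it.

You could reasonably conclude that the tablets tested contain essentially their labelled amounts, averaging about 149 mg nirmatrelvir per tablet and 101 mg ritonavir. The 1% deviations are within ordinary assay variation. Formal validation would add placebo or peak-purity checks and spike recovery, but your content check stands as planned. It does not establish dissolution or tablet-to-tablet uniformity.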